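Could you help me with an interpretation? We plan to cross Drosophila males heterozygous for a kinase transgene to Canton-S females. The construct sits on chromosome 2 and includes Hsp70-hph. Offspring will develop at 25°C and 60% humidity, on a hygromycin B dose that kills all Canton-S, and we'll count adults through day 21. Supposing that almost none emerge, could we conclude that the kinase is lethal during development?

Your test treats having a protective gene as equivalent to being protected, although that gene is under a switch you never turn on. Background expression from such a switch can be adequate for one task and inadequate for another. Where protection fails, probably because too little protein is made, the animals you want die like the rest.

In your cross the switch is Hsp70, left uninduced at 25°C. Hygromycin could therefore remove perfectly viable carriers, and you would blame the kinase for it. So no, empty vials would not establish lethality.

Basal Hsp70 activity can support selection with G418, puromycin and blasticidin while failing with hph. The hygromycin evidence is limited to one cassette at one site, and location matters too, so measure the effect in your line.

Set up the cross and Canton-S alone on several doses and on vehicle, four vials each, with and without heat. For the heated set, give 30 minutes at 37°C, starting 24 hours after setup and repeating on days 3, 5 and 7. Divide each drug yield by the vehicle yield under the same heat treatment. If induction is what's missing, heat should bring the cross to about 50% at a dose that leaves no Canton-S. To judge the kinase itself, genotype adults from unheated vehicle vials, where about half should be carriers if it does no harm.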